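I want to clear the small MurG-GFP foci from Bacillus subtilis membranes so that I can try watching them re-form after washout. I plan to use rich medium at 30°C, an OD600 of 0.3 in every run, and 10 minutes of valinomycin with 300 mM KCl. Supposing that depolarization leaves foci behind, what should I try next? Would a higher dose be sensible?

Best answer. People will ask about growth phase, which affects the starting pattern, but you have fixed that at a suitable density.

Before escalating, consider whether your treatment removes what holds the pattern together. If it merely rearranges the sites a protein occupies, the protein moves with them, and a fully effective treatment looks like a weak one.

MurG's sites are fluid membrane microdomains, and it apparently binds without the potential. Depolarization probably makes MreB sweep some domains together while sparing others. Raising the dose could cost you the cells, and after washout you might count surviving foci as newly formed ones.

Expect valinomycin to leave MurG on the membrane in both large and small foci. Waiting longer thins the small ones, but isn't a dependable way to clear them. Try vancomycin, which abolishes them, probably by drawing lipid II away from the rest of the membrane. Titrate to 50–70% growth inhibition without lysis, and inspect phase-dense cells at 10 and 30 minutes.

You will still get large foci, so judge success by what remains around them. Persistent small foci mean incomplete clearing, while cytosolic fluorescence, as with nisin, suggests membrane damage. Once the small foci are gone, run a pilot washout, because their return can't be assumed.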